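Dear student, an extra day of incubation can ruin a subtracted DNA library. The method pairs strands in two stages to enrich sequences peculiar to one sample. A long first stage purifies better, but leaves so few free strands that the second stalls.

Gourd seedlings have a comparable limit. Soaking sprouted seeds in bacteria can deliver a gene-silencing treatment, but success drops steeply in thick suspensions, possibly from stress. In both, something helpful turns costly in excess.

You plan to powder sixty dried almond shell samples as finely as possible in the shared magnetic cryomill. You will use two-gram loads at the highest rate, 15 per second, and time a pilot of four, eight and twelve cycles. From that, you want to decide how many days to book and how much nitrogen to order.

Your whole calendar rests on a rate that, like the incubation or the bacterial density, could be past its best. If so, you may book long runs and still get inferior powder. Dried root is about half as coarse at 10 per second as at 15, and added cycles cannot make up the difference. The cause is unsettled, and shells need checking.

Because a middling rate may grind finest, book only the pilot for now. Compare 8, 10, 12 and 15 using four 3-minute cycles, and repeat the best few. At the winning rate, find the shortest duration beyond which size stops falling. Add cooling and handling time, and multiply that by sixty.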